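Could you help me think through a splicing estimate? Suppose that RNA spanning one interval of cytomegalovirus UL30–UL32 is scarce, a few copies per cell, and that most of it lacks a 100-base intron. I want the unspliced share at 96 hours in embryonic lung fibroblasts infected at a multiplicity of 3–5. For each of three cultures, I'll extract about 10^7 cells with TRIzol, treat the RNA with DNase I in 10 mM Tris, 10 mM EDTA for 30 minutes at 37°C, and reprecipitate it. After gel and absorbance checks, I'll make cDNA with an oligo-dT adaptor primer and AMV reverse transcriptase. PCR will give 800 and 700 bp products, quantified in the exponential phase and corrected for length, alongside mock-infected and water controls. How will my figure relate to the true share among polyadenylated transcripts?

Let's start with what can give us each band. The 700 bp product needs spliced RNA, but the 800 bp product can come from either unspliced cDNA or viral DNA. Oligo-dT priming doesn't protect us, because DNA carried into a PCR with two gene-specific primers amplifies without reverse transcription.

So how much DNA are we up against? At 96 hours, we expect roughly thousands to tens of thousands of viral genomes per cell, against a few copies of our RNA. TRIzol removes most DNA, but even 0.1% carryover from 10,000 genomes leaves ten per cell. That already exceeds our target, before allowing for incomplete reverse transcription.

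We are therefore relying on the DNase, and here the buffer matters. DNase I needs magnesium or manganese, helped by calcium. We have supplied none, and 10 mM EDTA will chelate any traces. The enzyme will be essentially inactive, and reprecipitation will bring the DNA down with the RNA.

Would we notice? This much DNA won't show on a gel or in absorbance ratios, and neither the mock nor the water control contains viral genomes. Exponential-phase measurement and length correction will just count the contaminant accurately. As a rough illustration, one unspliced and four spliced cDNAs give a true share of 20%, but adding twenty DNA copies makes it 21 out of 25, or 84%.

We should expect the figure to overestimate the unspliced share, probably severely enough to make a mostly spliced RNA look mostly unspliced in all three cultures. To fix it, we digest in Tris with about 2.5 mM MgCl2 and 0.5 mM CaCl2, adding EDTA only afterwards. We then run each infected sample without reverse transcriptase, and trust the ratio only when that control's 800 bp signal is negligible beside the cDNA's.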